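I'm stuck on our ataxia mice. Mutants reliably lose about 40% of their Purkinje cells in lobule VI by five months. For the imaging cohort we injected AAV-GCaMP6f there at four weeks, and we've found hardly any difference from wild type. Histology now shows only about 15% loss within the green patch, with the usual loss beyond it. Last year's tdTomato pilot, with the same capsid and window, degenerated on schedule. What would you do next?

My best bet is that GCaMP is protecting the Purkinje cells by buffering calcium. The rescue is local, and the tdTomato pilot argues against surgery or capsid effects.

1. Recount existing sections blind using calbindin and Nissl, and check whether survival tracks GCaMP expression.
2. Inject mutant and wild-type littermates with GCaMP6f, a calcium-binding-dead version or parvalbumin, matching promoter and titre. Protection by GCaMP and parvalbumin alone would support buffering, while protection by the dead sensor would implicate expression itself.
3. Meanwhile, compare firing inside and outside the patch with cell-attached recordings.
4. For imaging, inject a lower dose two to three weeks before each endpoint, or load Cal-520 acutely.

Treat the current cohort as potentially rescued, and pursue this, because it could reveal what kills these cells.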